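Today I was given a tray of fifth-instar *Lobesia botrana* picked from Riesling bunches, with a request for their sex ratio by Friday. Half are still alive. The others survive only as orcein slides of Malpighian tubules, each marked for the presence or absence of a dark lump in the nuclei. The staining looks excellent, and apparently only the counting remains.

These lumps arise when W chromosome copies cluster in a female's polyploid nuclei, but their appearance shifts with age. In this moth they are easily seen in third instars, dwindle or disappear in large fifth-instar nuclei, and are fragmented in adults. My negatives could therefore be either sex, despite the lovely staining.

I will sex the living larvae by their gonads. On existing slides, consistent lumps mean female, while negatives stay in the total as undetermined. Next time I am to work from slides, I will request third instars.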